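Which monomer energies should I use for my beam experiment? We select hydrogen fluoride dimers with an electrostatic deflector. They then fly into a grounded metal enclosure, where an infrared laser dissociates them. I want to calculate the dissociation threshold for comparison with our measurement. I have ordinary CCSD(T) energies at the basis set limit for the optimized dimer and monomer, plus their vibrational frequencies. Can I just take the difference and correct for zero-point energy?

Yes, your ordinary energies are the right ones.

Extra care is needed when a hydrogen bond sits in a strong field at the moment you assess it, on the scale of tenths of a volt per ångström or more. Such a field stabilizes the separate molecules too, and can alter binding with little change in contact length. You would then need monomers optimized in that same field, with the donor red shift as supporting evidence.

Your dimers break apart inside a grounded enclosure, which screens out the deflector's field. The polarization induced upstream disappears when they leave that field, so both the dimer and its fragments are field-free.

Calculate Dₑ = 2E_monomer − E_dimer, using the same level of theory throughout. Then obtain the threshold from D₀ = Dₑ − (ZPE_dimer − 2ZPE_monomer), where each harmonic zero-point energy, in wavenumbers, is half the sum of the vibrational wavenumbers. Use anharmonic zero-point energies if you need close agreement, because the intermolecular motions are soft. When comparing with experiment, account as usual for any energy carried away by the fragments.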